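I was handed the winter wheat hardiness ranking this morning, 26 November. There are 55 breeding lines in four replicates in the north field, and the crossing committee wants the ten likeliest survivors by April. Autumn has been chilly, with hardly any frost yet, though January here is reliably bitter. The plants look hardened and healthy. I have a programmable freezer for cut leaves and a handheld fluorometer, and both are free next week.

Next week is tempting, but what would those leaves have experienced? They would be hardened yet almost untouched by frost, and fluorescence from such leaves is a poor guide to survival. Extra replicates would only make a doubtful ranking more precise. I'll book mid-February, ahead of spring growth, and hunt for ten undamaged leaves per line then.

I'll bag them with ice and run the dark freezer from 0 to −18 °C, hold four hours, and come back to 2 °C, all at 1.5 °C per hour. They then need half an hour of darkness at room temperature before reading. My shortlist will be the lines highest in trapping (TRo/CS), electron transport (ETo/CS) and reaction-center density (RC/CSo and RC/CSm).

How will I know I waited long enough, with no survival counts yet? I'll correlate those four sets of line means with dissipation, Fo − TRo/CS. Four negative signs let me proceed, and anything else sends me back out, so I need a spare freezer slot. That check is only provisional, so I'll also put the finalists through whole-plant regrowth tests.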